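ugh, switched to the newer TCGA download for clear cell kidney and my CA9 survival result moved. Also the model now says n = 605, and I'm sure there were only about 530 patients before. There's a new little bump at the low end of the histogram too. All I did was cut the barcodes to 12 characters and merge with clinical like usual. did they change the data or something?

You've almost certainly merged in the adjacent normal kidney samples. KIRC has about 533 patients with tumor RNA-seq plus 72 normals, which matches your 605. Cutting barcodes to 12 characters removes the sample type, so each normal inherits its patient's survival. CA9 is low in normal kidney, hence the bump.

- Go back to the full barcodes and run `table(substr(barcode, 14, 15))`. Primary tumor is 01, normal is 11, and 05 is an additional new primary. The bump should be mostly 11s.
- Keep only 01, then choose one aliquot per patient by a fixed rule, such as highest read depth. Don't filter on CA9 itself, because some real tumors are low.
- Shorten the barcodes, merge, and add `stopifnot(!anyDuplicated(merged$patient))`. This also catches repeated rows in the clinical table, the next suspect if you find no 11s.
- Redo any normalization, z-scores or median cutoff on tumors only, then refit. You should be back near 530.

GDC did change its processing, moving to STAR counts and GENCODE v36 in 2022, so a small shift may remain. If it's still large, compare old and new expression on the same patients with one clinical table, checking that the units and log transform match.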